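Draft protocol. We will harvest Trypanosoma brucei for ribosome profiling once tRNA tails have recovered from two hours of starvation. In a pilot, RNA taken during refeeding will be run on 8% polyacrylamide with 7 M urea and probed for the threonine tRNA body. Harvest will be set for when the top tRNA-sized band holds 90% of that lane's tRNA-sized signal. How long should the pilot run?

Comments. Unequal loading won't disturb a ratio taken within one lane.

The endpoint, though, presumes that the slower of two near-identical chains is the longer. A few residues can count for less than a change of shape, even in denaturant. Here the top band of the doublet shrinks during recovery, so you would see apparent deterioration and could miss the early harvest window.

On this gel, threonine tRNA lacking CCA runs above the intact molecule despite being three nucleotides shorter, perhaps because it folds differently. Fix the schedule only after identifying the ends.

1. Include fed and starved controls, and sample every few minutes early in refeeding, since the upper band disappears rapidly.
2. Treat deacylated starved RNA with CCA-adding enzyme, which should move the upper band downward.
3. Confirm that tailless sequencing reads decline with that band.
4. Run the pilot until the verified intact, lower band reaches 90% of the pair, and harvest at that time.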